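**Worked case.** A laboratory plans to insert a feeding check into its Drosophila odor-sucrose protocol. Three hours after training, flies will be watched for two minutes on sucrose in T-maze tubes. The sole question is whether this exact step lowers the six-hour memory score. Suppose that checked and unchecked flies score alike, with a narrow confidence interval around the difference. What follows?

A null result is being obtained in a single setting. Since a reward's effect on memory can depend on where it is met, such results mislead when extended to other settings. For unknown reasons, sucrose spares this memory in maze tubes but weakens it in housing-type agar vials without added odor.

The maze may well be why these scores agree. However, the laboratory is asking only about the maze procedure it will actually use, and a loss in vials could not change that answer.

The ordinary reading stands: the check causes no appreciable reduction at six hours. It can be adopted as tested, in maze tubes, without a vial comparison.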